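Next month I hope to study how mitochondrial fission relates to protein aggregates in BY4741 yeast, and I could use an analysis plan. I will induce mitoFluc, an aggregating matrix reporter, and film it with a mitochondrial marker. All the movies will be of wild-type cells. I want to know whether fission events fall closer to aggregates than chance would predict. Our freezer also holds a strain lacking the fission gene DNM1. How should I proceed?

Data like these arise when a tubule divides during a movie, leaving a position that you can compare with the positions of nearby aggregates. Every event you measure will come from a wild-type cell with its normal tubular mitochondria.

Trouble with shape enters when someone deletes DNM1 to ask whether fission helps mothers retain aggregates. In BY4741, that deletion leaves mitoFluc aggregates mainly in mitochondrial nets and lowers their inheritance, so a tubular mutant lacking both fission and fusion is needed beside it. You are removing no gene, and that problem cannot affect your map.

Induce with 1 µM β-estradiol and track from 120 to 210 minutes, when aggregates are present. In the last frame before each division, measure the distance along the tubule from the division site to the nearest aggregate. Repeat the measurement for random points on the same cell's mitochondria to obtain the chance distribution. Compare the observed and random distances within each cell, and summarize across independent cultures.

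Leave the mutant in the freezer and map the sites in wild type.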